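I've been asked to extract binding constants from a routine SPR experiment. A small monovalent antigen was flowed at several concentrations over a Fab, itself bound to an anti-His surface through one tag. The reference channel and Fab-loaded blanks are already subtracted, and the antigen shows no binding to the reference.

Do higher concentrations increasingly turn downward or end below baseline? That would suggest antigen is releasing heavy Fab, which blanks cannot capture and which would bias a global 1:1 fit. If so, I'll stop association before the turn, fit R = Req × (1 − exp(−kobs × t)), and obtain ka as the slope of kobs versus molarity. Separately, I'll fit dissociation with R = A × exp(−kd × t) + offset, leaving the offset free to go negative. KD follows as kd/ka. The approach is unproven, so I'll test other cutoffs before trusting it.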